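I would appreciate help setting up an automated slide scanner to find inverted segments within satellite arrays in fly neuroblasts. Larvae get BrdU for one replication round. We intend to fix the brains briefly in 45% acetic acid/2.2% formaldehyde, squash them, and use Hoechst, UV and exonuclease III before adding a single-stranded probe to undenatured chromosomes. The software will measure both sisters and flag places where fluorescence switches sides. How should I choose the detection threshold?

Correct the fixation before choosing any threshold. Reading repeat orientation depends on the parental strands surviving while the BrdU-containing strands are digested. A few minutes in 45% acetic acid can allow hybridization with no BrdU at all, presumably because the exonuclease also starts at acid-induced breaks. Your scanner could flag the resulting fluorescence on the opposite sister as an inverted segment. Raising the cutoff to suppress it risks discarding small, real inversions.

1. Fix the brains for 4–5 minutes in 13% acetic acid/4% formaldehyde. Each milliliter takes 620 µL water, 250 µL 16% formaldehyde and 130 µL glacial acetic acid.
2. Carry brains from larvae never fed BrdU through the whole protocol, and scan them at the experimental exposure.
3. Require essentially no satellite signal on those slides. If it persists, step the acid down, checking that the software can still separate sisters.
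4. Only then set the threshold above the remaining background.

This formulation rests on practical work with testis rDNA, and the artifact's size has not been measured, so your unlabeled brains are the test of whether it transfers.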